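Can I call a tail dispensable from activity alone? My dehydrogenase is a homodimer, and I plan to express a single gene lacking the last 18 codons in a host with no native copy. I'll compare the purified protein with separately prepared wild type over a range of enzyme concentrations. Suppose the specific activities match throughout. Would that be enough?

A hasty verdict of "inconclusive, the subunits might reshuffle" would throw away a sound result. That worry belongs to dimers pairing a shortened chain with a full-length one. In MglA–MglB, for example, trimming only the partner-fused subunit lets full-length dimers form, and the rates then describe a mixture.

Both of your chains come from one truncated gene, and the host supplies none. However they pair, there is no tail in the tube. Compare initial rates per enzyme under matched conditions and, if they agree across your series, call the tail dispensable for that activity.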